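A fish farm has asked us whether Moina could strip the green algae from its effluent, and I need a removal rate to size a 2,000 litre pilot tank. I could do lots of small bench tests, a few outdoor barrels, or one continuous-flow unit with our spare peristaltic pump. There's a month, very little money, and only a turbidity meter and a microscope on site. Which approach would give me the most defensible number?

Go with outdoor barrels on real effluent. They include sunlight, algal regrowth and fluctuating water quality, which bench tests miss, and give you replication that one flow unit can't.

Spend the first three days checking edibility under the microscope and survival in jars, while building up your Moina. Small single cells are promising, but filaments, large colonies or deaths in undiluted effluent could sink the idea. Borrow the farm's ammonia and pH kits if it has any.

Then run six barrels of 50 to 100 litres at the pilot's depth, three without Moina and three stocked at roughly 100 per litre. Allow a week or so for growth, then exchange a quarter of the volume daily, increasing to half if they keep up. Screen withdrawals only if the pilot will retain animals. Record turbidity and Moina density daily, and check turbidity against cell counts, since it also responds to other solids.

Size from the fastest exchange that holds your target removal for a week, using the controls to show how much is due to grazing. A quarter daily corresponds to 500 litres per day in the pilot. I'd start at half the measured flow and keep a backup culture, because Moina populations crash.

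If time remains, put the pump on one barrel to check that the result holds under continuous flow.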